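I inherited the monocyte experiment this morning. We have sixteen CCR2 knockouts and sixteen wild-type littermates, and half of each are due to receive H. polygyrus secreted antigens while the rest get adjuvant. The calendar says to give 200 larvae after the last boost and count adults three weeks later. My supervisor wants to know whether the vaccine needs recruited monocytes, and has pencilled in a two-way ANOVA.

What catches my eye is the eight knockouts facing larvae without a vaccine. The worms tear back into the lumen at about days 7–9, and such mice can die with bleeding guts. Their vaccinated counterparts should live and clear the infection, leaving my ANOVA with an empty cell.

There is little evidence on how often this happens, so I will try our dose in a few spare unvaccinated knockouts. I will settle humane endpoints with the vet, follow weight, pallor, posture and faecal blood through days 6–10, and open up any casualty.

If trouble appears, I will take that group and matched comparators on day 5 or 6, which means finding extra mice. That tells me about establishment and recruitment, though it is too soon to see expulsion.

My main day-21 result will be the burden difference between the two vaccinated groups, with its confidence interval. Adjuvant-only littermates will show that the larvae took. I will tabulate survival alongside and label any lost group unavailable. If both vaccinated groups clear, CCR2 is dispensable for clearance, although other macrophages might still matter.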